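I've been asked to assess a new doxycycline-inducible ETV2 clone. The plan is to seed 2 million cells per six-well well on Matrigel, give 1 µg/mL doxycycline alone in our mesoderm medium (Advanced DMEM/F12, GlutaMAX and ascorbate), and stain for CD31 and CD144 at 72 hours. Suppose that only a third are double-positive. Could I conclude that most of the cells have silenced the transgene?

I would be judging the clone in conditions developed for a different route to the same cell type. A medium that suits stepwise differentiation needn't suit conversion by one transcription factor, and if it holds conversion back, the cells get the blame.

Here the borrowed item is Advanced DMEM/F12. It sounds basal, but contains insulin, which lowers purity during ETV2 induction. That can't be everything, since mTeSR has insulin too and does much better. Perhaps richer media let unconverted cells persist, though that is unproven. Either way, about a third is what a good clone can give in our medium, so I might discard one for nothing.

The test needs plain, insulin-free DMEM/F12. I'll keep the density, confirm near confluence after 24 hours, rinse, and add the doxycycline with no serum, growth factors, ITS or standard B-27, replacing the medium daily. A good clone should exceed 95% at 72 hours, with no net growth. If this one falls short, I'll compare 1, 2 and 3 million cells per well over three runs before judging it.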